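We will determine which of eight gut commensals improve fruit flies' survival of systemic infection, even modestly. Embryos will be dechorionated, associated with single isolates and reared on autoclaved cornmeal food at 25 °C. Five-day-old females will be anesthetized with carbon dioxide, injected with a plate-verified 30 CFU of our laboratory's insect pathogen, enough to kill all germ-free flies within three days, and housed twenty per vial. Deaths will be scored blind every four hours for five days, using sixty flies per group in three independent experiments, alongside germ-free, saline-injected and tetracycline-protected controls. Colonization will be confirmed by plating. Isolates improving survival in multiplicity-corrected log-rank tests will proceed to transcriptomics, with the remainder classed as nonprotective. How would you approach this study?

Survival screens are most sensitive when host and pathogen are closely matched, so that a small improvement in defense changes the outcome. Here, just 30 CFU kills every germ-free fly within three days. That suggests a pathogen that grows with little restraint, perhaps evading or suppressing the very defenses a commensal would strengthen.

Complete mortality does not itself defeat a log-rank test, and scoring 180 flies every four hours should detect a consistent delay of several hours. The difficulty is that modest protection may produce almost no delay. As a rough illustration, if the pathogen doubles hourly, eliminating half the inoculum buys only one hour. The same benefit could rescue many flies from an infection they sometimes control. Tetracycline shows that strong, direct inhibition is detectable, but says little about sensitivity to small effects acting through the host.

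Is there room to lower the dose and still infect every fly? With random sampling, a mean of 10 CFU varies by about a third, yet leaves fewer than one fly in ten thousand uninfected. Only near 3 CFU does that fraction reach 5 percent and begin to explain survivors. Complete mortality at 30 does not tell us what happens at 10, so a useful window may well exist with this same pathogen. The added scatter affects all groups alike and is worth accepting if it gives small benefits room to show.

Saline injections and colonization plating cover the other main risks, so one change is needed. Titrate downward in roughly threefold steps until some germ-free flies survive beyond those expected to escape infection, then screen every isolate at that plate-verified dose alongside 30 CFU. Compare both time to death and final survival with concurrent germ-free flies. Isolates that help only at the lower dose should also proceed to transcriptomics, and none should be classed as nonprotective from the fully lethal challenge alone.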